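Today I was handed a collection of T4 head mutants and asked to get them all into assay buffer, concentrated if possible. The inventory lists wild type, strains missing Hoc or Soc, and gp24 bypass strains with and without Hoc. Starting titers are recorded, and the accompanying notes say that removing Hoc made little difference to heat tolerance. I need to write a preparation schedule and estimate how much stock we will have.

The entries missing gp24 and Hoc together catch my eye. Heat tolerance tells me little about surviving flow, and hollow fiber could retain those particles while inactivating them. I cannot promise wild-type yields. I will exchange them by gravity size exclusion and collect the void peak. If we need pumping, I will first try aliquots beside wild type, with unpumped controls, since the evidence is thin. I will compare titer × volume before and after, and commit the remainder only if repeated pilots preserve enough infectious phage.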